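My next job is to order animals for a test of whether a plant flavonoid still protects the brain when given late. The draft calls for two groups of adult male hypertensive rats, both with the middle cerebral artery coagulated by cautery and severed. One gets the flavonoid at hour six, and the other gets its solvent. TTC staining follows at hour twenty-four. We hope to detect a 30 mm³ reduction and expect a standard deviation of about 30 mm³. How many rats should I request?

Before multiplying, I should be sure that two groups are enough. Hypertensive rats and a six-hour delay remind me that restoring flow so late can leave a next-day infarct around 1.5 times the permanent size. Not every lab sees this, so a design with late release calls for a local check and for vehicle rats reopened alongside the treated ones.

Does anything restore flow in this draft? No, because a sealed and severed vessel stays that way with flavonoid or solvent. Permanent occlusion is exactly what the treated rats would experience without treatment. A reopened group would answer a question we aren't asking, and I have no reason to raise the expected control volume.

That leaves the ordinary calculation. For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (30 / 30)² + 1 = 17 rats. We will randomize them, keep feeding and anesthesia the same, and code the slices so that the reader is blind.

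I'll request 34 rats plus our usual margin for exclusions, and keep the two-group design.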